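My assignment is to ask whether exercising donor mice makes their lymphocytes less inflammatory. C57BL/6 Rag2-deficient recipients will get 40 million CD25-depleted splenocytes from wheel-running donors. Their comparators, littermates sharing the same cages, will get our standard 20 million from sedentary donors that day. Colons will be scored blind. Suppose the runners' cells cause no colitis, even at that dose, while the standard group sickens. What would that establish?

Reviewers would ask about gut flora first, but both groups will be littermates housed together.

The difference I can't dismiss is graft size, which is being treated as a tougher challenge. That holds only if harm keeps climbing with number. A community of cells able to generate its own suppressors may instead become self-controlling when enough are transferred, though every percentage is the same.

Ordinary depleted spleen behaves this way. At 20 million cells, its roughly 3 million conventional CD4 cells drive colitis. At 40 million, there are enough to rebuild regulation, given the B cells and residual CD25−Foxp3+ cells that travel with them. The bias thus favours our hypothesis, and I might credit running for something sedentary donors would also deliver. Finding more regulatory T cells wouldn't separate the explanations.

The result would establish nothing about exercise, since doubling this inoculum can abolish disease by itself, unlike raising a purified CD4 dose. I'll stain both preparations for CD4, CD25, Foxp3 and CD19, calculate absolute numbers, and give both groups about 3 million CD4+CD25− cells, or around 20 million splenocytes. If the 40-million arm stays, it gets a sedentary control at 40 million too. I'll then compare day 28 histology only between groups matched for dose.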